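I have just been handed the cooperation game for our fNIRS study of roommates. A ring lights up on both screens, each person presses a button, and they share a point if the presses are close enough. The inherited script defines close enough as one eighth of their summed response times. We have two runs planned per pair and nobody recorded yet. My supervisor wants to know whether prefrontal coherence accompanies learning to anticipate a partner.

How would I win this if I ignored my roommate? I would hit the button immediately and hope she did too. Two independent people averaging 300 ms, with a standard deviation of 40 ms, would fit inside the 75 ms margin about four times in five. I need to make that strategy less rewarding.

I will measure each response time (RT) in seconds from the ring's onset. Below 1.6 s, I will set A = (exp(RT) − 1)/2.5, and from there upward, A = RT. The pieces almost join, so nobody should feel a step. A point requires |RT1 − RT2| < (A1 + A2)/8. I must leave the gap raw, or I will cancel my own penalty. My imaginary racers now get 35 ms and win a little under half the time.

People need room to deliberate, so I will give them 5 s to plan and a 6 s timeout, and dock premature or missing presses. I will say, "Aim to press exactly when your roommate does. Think about your speed before each round. Responding fast makes this harder." The formula and breakpoint stay with me.

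The support is thin and other labs report mixed results, so I should test this here. Some pilot pairs will race and others will try to coordinate. If the racers keep up, I will shrink the fast margins further while keeping the curve nearly continuous. Waiting also buys a wide margin, so I will plot RTs and raw gaps beside wins. Real roommates should also beat rescored pairings of people who never played together.

For the imaging, I will subtract those artificial pairs' coherence to reduce shared task effects. Longer trials move the task frequency, so my band will come from the spectrum averaged across all conditions. I expect scores to change between runs, and I cannot promise that the penalty will raise coherence. If my supervisor actually wants an exact replication, I will keep the inherited rule and report how often pairs raced.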